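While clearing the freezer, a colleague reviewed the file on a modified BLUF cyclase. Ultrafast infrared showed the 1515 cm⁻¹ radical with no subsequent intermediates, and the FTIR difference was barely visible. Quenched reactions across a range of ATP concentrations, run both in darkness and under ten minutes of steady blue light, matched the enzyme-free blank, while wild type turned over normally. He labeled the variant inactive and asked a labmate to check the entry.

Most people would accept the label, and here they would be right. Such spectra mislead when they stand in for an activity measurement, because steady light can accumulate a state too rare to see after one flash, and difference FTIR cancels protein that is already active in darkness. His file, however, includes direct assays. Accumulation would have given product under the lamp, and pre-activation would have given product in the dark. Neither did, and wild type shows that the assay worked. Approve the entry as written.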